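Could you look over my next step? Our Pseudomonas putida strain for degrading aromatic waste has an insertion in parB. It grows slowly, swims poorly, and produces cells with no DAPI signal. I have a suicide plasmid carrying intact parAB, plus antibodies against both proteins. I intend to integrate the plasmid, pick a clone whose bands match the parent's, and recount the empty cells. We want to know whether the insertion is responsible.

Make repair of the original locus your deciding test. Put sacB on the plasmid, integrate it, select the second crossover on sucrose, and confirm by PCR and sequencing that vector, duplication and insertion are gone. Then score empty cells and swimming beside the parent, mutant and integrant.

Matching bands cannot promise rescue. In P. aeruginosa, an integrant with apparently normal ParA and ParB can still missegregate and move poorly, possibly through subtle imbalance. That evidence is thin, and your comparison will check it in P. putida. Recovery after repair implicates the replaced region.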